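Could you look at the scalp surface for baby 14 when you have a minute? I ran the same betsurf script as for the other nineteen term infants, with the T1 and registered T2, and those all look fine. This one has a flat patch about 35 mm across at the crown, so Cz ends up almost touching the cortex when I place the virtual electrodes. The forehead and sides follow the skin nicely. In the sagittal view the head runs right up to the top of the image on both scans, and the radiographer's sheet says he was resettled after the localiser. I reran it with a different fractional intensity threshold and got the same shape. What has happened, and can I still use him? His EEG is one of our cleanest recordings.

Almost certainly the top of his head was outside the field of view. He probably ended up further along the coil when he was resettled, and both scans were planned on the old localiser. With no skin to find at the crown, betsurf flattened the surface at the image edge, which no threshold will fix. You can very likely keep him, since the EEG itself is unaffected.

First open the original DICOMs, in case the crown was lost in a cropping step such as robustfov. If it's there, reconvert and rerun. Otherwise, look for any other scan from the session that covers the vertex. Even the localiser, rigidly registered to the T1, can show how much is missing. Then check in coronal and sagittal views whether the brain is complete. On a head with a radius of about 55 mm, a 35 mm patch implies only about 3 mm of lost height, but in a newborn that is much of the scalp and skull.

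If the cortex is intact, I'd rebuild the cap. Pad the volumes by about 20 mm at the top, keeping their world coordinates, and affinely register a neonatal head template or a similarly shaped baby from your other nineteen, excluding the missing region from the cost function. Use its scalp and skull only to fill the gap, smooth the join and remesh. Check that the surfaces don't cross, then place all the electrodes again, because the flat patch also shortened the arcs that define their positions. The distance from Cz to cortex should fall within the range of the others. Cropping a good baby by the same amount and repairing that copy will tell you how accurate the method is.

If appreciable cortex is missing too, use an age-matched template scaled to his head circumference. Either way, report the change and check that the group source results hold without him. Sensor-level analyses need no correction.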